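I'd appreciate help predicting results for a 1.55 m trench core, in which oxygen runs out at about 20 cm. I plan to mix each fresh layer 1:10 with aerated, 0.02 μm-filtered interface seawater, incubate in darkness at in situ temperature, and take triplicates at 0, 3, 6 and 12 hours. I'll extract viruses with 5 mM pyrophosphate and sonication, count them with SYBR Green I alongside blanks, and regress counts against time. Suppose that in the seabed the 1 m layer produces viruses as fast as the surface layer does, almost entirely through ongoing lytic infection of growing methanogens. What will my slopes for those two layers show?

Let's imagine we finish with clean blanks and tight triplicates, yet get the wrong depth profile. The blanks check for background particles, and the triplicates check precision. Neither tells us whether the hosts kept doing what they did in the seabed, so we work back to the dilution.

For the surface layer, cold, aerated interface water is close to home. At 1 m, we are 80 cm below the last oxygen, and our hosts are strict anaerobes. Oxygen inactivates key enzymes of methanogenesis, cutting off the energy supply that viral replication needs. The cells need not die for production to stop.

Could the sediment remove the oxygen quickly enough? We add roughly 3 µmol of oxygen per millilitre of sediment, plus whatever enters from any headspace. Very sulfidic mud might consume that, and intact aggregates could shelter some cells. But we are dispersing the sediment, exposure is immediate, and methanogens need strongly reducing conditions to restart. Substantial recovery within 12 cold hours is unlikely. Since they support almost all production in this layer, we should lose most of it.

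Could other viruses fill the gap? Cells already late in infection may release a few, and oxygen stress might induce prophages. That could give an early bump, but there is no reason for it to reproduce the seabed rate.

So we should expect a positive surface slope and a much shallower, possibly flat, slope at 1 m, or even a slight decline if decay dominates. We would wrongly conclude that production falls with depth, although the true rates are equal. To avoid that, we should section and incubate the anoxic layers under nitrogen, using oxygen-free, virus-free water, ideally matched to their porewater, in sealed vessels. A parallel aerated set from 1 m would show the size of the artefact.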